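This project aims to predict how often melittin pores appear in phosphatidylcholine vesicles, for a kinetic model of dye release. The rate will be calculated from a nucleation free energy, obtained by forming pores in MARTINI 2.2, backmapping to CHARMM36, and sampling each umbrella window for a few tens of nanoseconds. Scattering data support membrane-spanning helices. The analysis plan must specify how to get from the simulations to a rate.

Calculate the rate under both continuous-helix and crystal-derived kinked assignments, using three identically prepared, independent replicas each. Short windows preserve starting structures, so kinked preparation gives a higher free energy, by roughly 25 kJ/mol in cholesterol-free POPC, even when both profiles look converged. With rate proportional to exp(−ΔG‡/RT), a barrier shift that large means about four orders of magnitude. Findings differ between labs, so we will measure our own gap. The helix is our default, though its value could be too low. If the profiles differ beyond replica error, we will report both rates.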